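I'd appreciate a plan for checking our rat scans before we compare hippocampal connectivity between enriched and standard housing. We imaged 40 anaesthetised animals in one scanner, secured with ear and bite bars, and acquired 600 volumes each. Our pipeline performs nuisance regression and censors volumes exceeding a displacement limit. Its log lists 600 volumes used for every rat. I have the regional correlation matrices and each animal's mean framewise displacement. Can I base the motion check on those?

Yes, those are the right inputs. Mean displacement becomes an incomplete guide when censoring takes different amounts of data from different subjects. It then omits their largest movements, and connectivity can depend on the number of volumes lost. Your log shows that every rat kept all 600. The removed count is always zero and retention is always 100%, so neither can explain differences between animals, and each mean describes a whole scan.

Go ahead with the standard assessment. For each connection, calculate the correlation across rats between its strength and mean displacement. Randomly reassign the displacement values many times and repeat the calculation to form a null distribution. Scale the observed and null curves to unit area and measure the area they have in common.

An overlap above the customary 95% suggests little widespread linear association with motion, although particular connections could still be affected. If it is lower, review the nuisance regression and inspect the scans. Once it is satisfactory, record the value, fix the preprocessing and run your housing comparison.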